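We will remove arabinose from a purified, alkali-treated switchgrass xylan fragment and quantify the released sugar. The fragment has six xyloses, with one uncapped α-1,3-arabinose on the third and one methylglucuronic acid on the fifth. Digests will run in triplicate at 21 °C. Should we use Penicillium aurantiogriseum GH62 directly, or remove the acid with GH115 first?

Interference from acetyl esters is the familiar concern, but the alkali will have removed them.

More relevant is a second decoration near the target, since altered surroundings can defeat recognition and lower a count. Arabinose can resist GH62, while yielding to GH51, when the very next xylose bears methylglucuronic acid or arabinose. Evidence across laboratories is uneven, so that arrangement calls for a test of one's own enzyme.

Here, though, the fourth xylose is bare, as is the second. One unsubstituted residue between the branches is enough for this GH62 to work. I recommend the direct digest, at 2 μM for 24 hours with your normal blank. The GH115 step is unnecessary.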